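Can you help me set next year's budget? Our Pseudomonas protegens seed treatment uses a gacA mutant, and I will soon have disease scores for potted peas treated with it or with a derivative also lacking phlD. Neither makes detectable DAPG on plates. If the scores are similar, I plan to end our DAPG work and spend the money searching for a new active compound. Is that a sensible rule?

An early-step mutant keeps its later enzymes, so unchanged protection cannot exclude the product. Your kind of double mutant makes DAPG on agar when given phloroglucinol, and pots might supply that intermediate too.

First fund an in-frame deletion of the later-acting phlA in the same gacA parent, and compare all three strains on peas. Also feed them 50 µg/mL phloroglucinol in potato dextrose agar, with solvent and compound-only controls, measuring DAPG and inhibition. Redirect the money if neither deletion weakens protection. Until then, keep the DAPG work funded.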